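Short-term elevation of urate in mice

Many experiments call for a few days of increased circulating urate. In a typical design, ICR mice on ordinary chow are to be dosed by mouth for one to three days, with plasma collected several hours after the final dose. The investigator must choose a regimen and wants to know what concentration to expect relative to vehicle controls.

It is tempting to scale up an injected dose of the uricase inhibitor potassium oxonate. Yet in these mice, even 1.5 g/kg orally twice daily leaves plasma urate without a detectable increase four hours after the last dose. Inhibition is probably incomplete, although an earlier, transient rise remains possible.

One remedy is to include 1.5 g/kg inosine in every oxonate dose, using a fresh saline suspension at 5 mL/kg. Four-hour plasma urate then reaches about 120 µM, far short of human hyperuricemia. Tissue urate does not increase. Controls should receive saline or each compound separately.

Findings vary among laboratories, and other regimens behave differently. In Kunming mice fasted before sampling, 250 mg/kg of oral oxonate daily for seven days raises serum urate and is accompanied by kidney injury. The reason for this contrast is unsettled.

Before committing animals, therefore, compare your inhibitor regimen with saline about one, two, four and eight hours after its final dose. Retain it if the increase is sufficient, and pilot the inosine combination if it is not.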